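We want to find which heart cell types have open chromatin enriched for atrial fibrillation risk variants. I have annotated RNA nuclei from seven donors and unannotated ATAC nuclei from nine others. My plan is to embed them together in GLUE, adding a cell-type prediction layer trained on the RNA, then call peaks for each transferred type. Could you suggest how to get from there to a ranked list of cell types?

Drop the prediction layer first, because your ranking depends on correct ATAC labels. Training GLUE with RNA cross-entropy tends to worsen transfer, including for types both assays contain, however tidy the RNA clusters look. Supervision can also make ATAC-only populations harder to flag. Cardiomyocytes mislabeled as fibroblasts would lend fibroblasts their peaks, and possibly their enrichment.

1. Integrate with ordinary unsupervised GLUE, retaining counts and supplying its peak–gene graph.
2. Fit a 30-neighbor classifier to the finished RNA coordinates and apply it to the ATAC nuclei. Set aside split votes and inspect marker accessibility.
3. Pool fragments by assigned type and call peaks.
4. Run stratified LD score regression with baseline annotations and the union of all peaks as covariates. Rank types by coefficient z-score, correcting for multiple tests.

The harm is a tendency that varies with method and tissue. Restoring the layer would require independent ATAC annotations, separate donors for tuning and testing, and a gain in average per-type recall larger than the variation across matched seeds. You currently have no such annotations, so leave it out.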